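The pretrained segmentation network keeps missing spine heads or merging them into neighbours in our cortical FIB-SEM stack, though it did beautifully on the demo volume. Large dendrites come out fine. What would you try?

I'd first check that your voxel size matches the network's training data in all three axes. Large dendrites survive a scale mismatch, but spine heads and thin membranes often don't. Resample a small crop to the demo resolution, match its contrast polarity and intensity normalisation, and rerun. Look at it resliced too, and correct any slice jitter or curtaining.

Then inspect the raw boundary predictions, if available. If the membranes around the spines are clear there, the fault is in postprocessing, so make agglomeration less aggressive, seed the watershed more densely and lower the minimum object size. Favour splits, which are easier to repair than merges.

If you can see membranes that the network misses, fine-tune it on your own stack. Densely correct three to five crops, each 2 to 3 µm across and rich in spines, and train from the existing weights at about a tenth of the original learning rate. Hold one crop back and score it by missed and merged spines, because voxel overlap scores are dominated by the big dendrites.

If you can't see those membranes yourself, retraining is unlikely to help much, and you'll need better staining or finer voxels. For just a few dendrites, keeping the automatic shafts and tracing the clear spines by hand may be quickest.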